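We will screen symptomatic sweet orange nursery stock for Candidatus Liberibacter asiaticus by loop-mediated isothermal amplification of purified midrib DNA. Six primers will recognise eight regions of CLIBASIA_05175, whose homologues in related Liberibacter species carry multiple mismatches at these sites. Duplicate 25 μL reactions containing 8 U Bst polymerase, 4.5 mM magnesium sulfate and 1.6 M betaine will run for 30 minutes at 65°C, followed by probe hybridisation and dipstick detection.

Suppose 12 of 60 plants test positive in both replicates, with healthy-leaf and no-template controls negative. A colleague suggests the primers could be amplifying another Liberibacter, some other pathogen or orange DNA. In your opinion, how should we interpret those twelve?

I'll begin with what another template would have to do to give this signal. LAMP needs several primers to bind in the right order, orientation and spacing within a short stretch of DNA. Six of the eight regions drive the core reaction, and the loop primers accelerate it. The product must then hybridise with a probe before the dipstick shows a test line.

A related Liberibacter is the most reasonable of the colleague's candidates, because it actually has a homologue. LAMP can tolerate an isolated mismatch, so I would worry if the sequences were almost identical. Here there are multiple mismatches at the primer sites, and their penalties compound in a reaction limited to 30 minutes at 65°C with betaine. A relative would have to be present in this stock, overcome those penalties and bind the probe. I can't call that impossible, but it is much less likely than finding the intended organism in symptomatic citrus.

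Orange DNA or an unrelated pathogen is a weaker candidate still, since either would need the whole arrangement of sites by chance. The healthy-leaf controls also test host DNA directly, and they are negative, while most of the nursery plants did not score positive despite all containing orange DNA.

I also consider amplicon carryover, because the tubes are opened for detection. To explain the result, it would have to reach both replicates of twelve particular plants while sparing the controls. Sporadic carryover would tend to give discordant pairs, and contaminated reagents would affect the blanks.

I would therefore interpret the twelve as positive for Candidatus Liberibacter asiaticus, which is 20% of the symptomatic plants tested, and handle them as infected. I would isolate them and follow local notification rules, including any required confirmatory qPCR. Nothing here gives me a substantial reason to attribute them to cross-reaction.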